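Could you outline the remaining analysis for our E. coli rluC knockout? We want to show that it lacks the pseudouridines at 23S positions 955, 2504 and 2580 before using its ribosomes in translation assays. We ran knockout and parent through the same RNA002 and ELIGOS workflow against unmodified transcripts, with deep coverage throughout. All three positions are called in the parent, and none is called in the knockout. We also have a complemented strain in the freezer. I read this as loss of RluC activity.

Your reading is sound. Missing calls are uninformative when a site goes undetected even in wild type, as m6A1618 normally does while the chemically identical m6A2030 is detected. All three of your sites are called in the parent and well covered in the knockout, so you can proceed with the standard comparison.

1. Record your thresholds and keep them the same for both strains. An odds ratio of at least 2.5 and an adjusted P of at most 0.00001 are the usual starting values. Do any tuning on known parental sites.

2. Inspect about five nucleotides on either side of each position, because modifications disturb their neighbours. Some signal may remain near 2504 from the adjacent m2A2503, which a different enzyme makes.

3. Plot the error rates for knockout, parent and transcript at each site. A knockout rate matching the transcript supports loss. An intermediate rate suggests partial modification or a neighbour's contribution, while a parental rate suggests a threshold artefact. These rates are only semiquantitative, so do not present them as the fraction modified.

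4. Verify the rluC deletion by PCR and sequencing across the locus, including its promoter.

5. Grow the complemented strain under the same conditions and process it identically. Return of the three calls would tie the change to RluC. Detection has been inconsistent between labs, so include the parent again and check that its calls recur in the new batch.

6. Confirm the sites independently. CMC treatment followed by primer extension suits pseudouridine, which has the same mass as uridine and so cannot be identified by a simple mass shift.

You can already report three candidate losses consistent with the deletion. Once the error rates and the independent assay agree, describe them as confirmed and go on to your translation assays.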